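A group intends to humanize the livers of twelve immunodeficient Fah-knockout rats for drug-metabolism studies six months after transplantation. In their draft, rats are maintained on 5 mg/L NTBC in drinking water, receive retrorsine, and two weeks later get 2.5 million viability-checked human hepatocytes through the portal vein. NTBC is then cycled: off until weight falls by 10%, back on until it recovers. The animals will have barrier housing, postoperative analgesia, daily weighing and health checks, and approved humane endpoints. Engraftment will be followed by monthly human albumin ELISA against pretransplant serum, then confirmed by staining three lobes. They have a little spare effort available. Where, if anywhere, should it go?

The human hepatocytes start with checked viability and enter the portal vein, which delivers them directly to the liver. Many will die in small vessels or be cleared by macrophages, but the design relies on expansion of the survivors. Immunodeficiency limits rejection. Retrorsine should have cleared in two weeks, leaving the rat hepatocytes arrested without harming the graft.

The surviving cells must then multiply for months, and throughout the early cycles they supply very little liver function. A rat liver contains on the order of a billion hepatocytes, so even complete retention of 2.5 million would represent about one percent or less, allowing for young recipients. When NTBC stops, toxic fumarylacetoacetate forms in essentially all the rest. Those cells cannot readily replace their losses, because retrorsine has blocked their division. The graft could therefore be lost through the death of its host before it has expanded.

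The protection against this is the 10% weight trigger, which assumes that injury develops slowly and that weight tracks it. That approach is familiar in mice, but nothing stated establishes it for retrorsine-treated rats. Acute liver failure can outrun weight loss, fluid retention can conceal it, and a sick rat may drink too little to receive its rescue dose. Daily checks and humane endpoints limit suffering, but an animal euthanized promptly is still lost, and all twelve share the same schedule.

Further downstream, the measurements are adequate. Pretransplant serum controls for ELISA cross-reactivity, monthly albumin follows expansion, and three lobes guard against patchy engraftment. More effort there would not protect the cohort.

The spare effort should go into a small withdrawal pilot before transplantation. Take a few retrorsine-treated rats through the proposed cycle, measuring ALT and bilirubin alongside weight. If the trigger arrives while injury is moderate and the animals recover on NTBC, proceed as drafted. If severe injury comes first or rescue fails, use short, fixed periods on reduced NTBC instead, establishing that they are tolerated before committing the twelve.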